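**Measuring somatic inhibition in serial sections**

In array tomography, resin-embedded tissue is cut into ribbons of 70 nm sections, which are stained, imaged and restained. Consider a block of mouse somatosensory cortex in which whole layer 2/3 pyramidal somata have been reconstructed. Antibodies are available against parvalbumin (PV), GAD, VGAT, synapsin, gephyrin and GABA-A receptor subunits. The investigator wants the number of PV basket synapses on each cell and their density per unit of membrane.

It is tempting to define an inhibitory synapse as a terminal facing gephyrin. Even at this resolution, however, roughly a fifth to a third of somatic inhibitory synapses show none, a larger share than on dendrites. Gephyrin-positive boutons have nearly twice the volume of the rest, so the rule both undercounts and selects large terminals. Confocal intrabody imaging can leave about 60% of PV appositions unmatched, although some are bystanders belonging to other cells. Contact alone is therefore insufficient too.

1. Image the cell outline, PV, GAD, VGAT, synapsin, the receptor α1 subunit and gephyrin, and align the series.
2. With gephyrin hidden, list every PV/VGAT bouton touching the soma. Repeat with different size cutoffs, since strict ones preferentially remove gephyrin-negative boutons.
3. Accept a synapse when GAD, VGAT and synapsin coincide on at least two consecutive sections, with adjacent α1 on at least one. The receptor must lie between the bouton and that soma.
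4. Examine every section through the contact, and record gephyrin as detected or undetected.
5. Report appositions, confirmed synapses and the gephyrin-positive fraction for each cell and animal. Divide counts by somatic surface area for density. Use no fixed correction, because the fraction depends on cell and method.

As a rough guide, expect 100 appositions per layer 2/3 soma, or 0.15 per µm², and gephyrin at 65–80% of confirmed synapses. Never adjust thresholds towards complete colocalisation. Strong dendritic gephyrin in the same sections argues against staining failure. Undetected gephyrin may simply be scarce, and does not imply a silent synapse.

These expectations rest on little material, and the ultrastructural evidence concerns GABAergic terminals generally. Other laboratories report mixed results, so inspect some negative contacts by electron microscopy before calling your counts absolute. Other regions and ages need separate calibration, and CCK baskets need their own marker, such as CB1.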